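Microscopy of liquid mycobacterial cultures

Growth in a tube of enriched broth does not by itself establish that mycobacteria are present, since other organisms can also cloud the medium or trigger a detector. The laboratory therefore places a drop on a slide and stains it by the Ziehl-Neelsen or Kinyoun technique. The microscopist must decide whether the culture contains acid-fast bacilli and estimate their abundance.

The reading depends heavily on how much of the drop survives staining. Heat-fixed broth adheres badly, even when it contains albumin, and a well-grown culture can appear scanty or negative. The remedy is to irradiate the heated smear with UV-C. Albumin and light are both required, probably because the light cross-links the protein around the cells, although that explanation is unproven.

Begin by checking the medium. Standard OADC enrichment provides about 0.5% bovine serum albumin, which suffices without other adhesives or centrifugation. If albumin is absent, try adding that amount. Spread 30–50 µL thinly across a circle 1 cm wide, air-dry completely, and heat for 2 hours at 65°C.

Next, lay the slide uncovered, smear upward, in a crosslinker for 10 minutes at about 3.5 mW/cm². At other intensities, aim initially for 2.1 J/cm², dividing 2,100 by the irradiance in mW/cm² to obtain seconds. The germicidal lamp of a closed biosafety cabinet also serves, but needs at least 4 hours, and up to 16 may be used. Then stain in the normal way, remembering that the organisms may remain alive.

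Calibrate each lamp with a series of exposures from a single culture. Prepare three slides per exposure, each with a companion shielded by dark paper. A retained film looks hazy after staining, while a lost one leaves clear glass. Since sterile medium also produces haze, code the slides and count bacilli in 100 fields at 1,000×. Select the briefest exposure that preserves abundant, well-colored cells.

The film also holds debris, contaminants and red dye. Its false-positive rate is unknown, so an uninoculated medium control belongs in every run. UV can diminish acid-fastness in ways that dense cultures hide, and sparse samples and direct specimens need their own validation. Whether it outperforms serum adhesives, coated slides or chemical fixatives has not been established.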